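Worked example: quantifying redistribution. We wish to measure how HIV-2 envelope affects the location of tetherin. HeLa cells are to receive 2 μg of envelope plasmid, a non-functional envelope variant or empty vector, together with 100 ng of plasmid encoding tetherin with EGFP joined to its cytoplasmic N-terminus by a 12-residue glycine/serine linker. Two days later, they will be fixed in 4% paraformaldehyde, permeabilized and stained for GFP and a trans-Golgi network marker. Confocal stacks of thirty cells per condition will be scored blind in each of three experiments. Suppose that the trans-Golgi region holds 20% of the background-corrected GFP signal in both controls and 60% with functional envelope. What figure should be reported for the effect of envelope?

The detail to notice is that EGFP sits on tetherin's cytoplasmic tail, which also carries the tyrosine motif used for endocytosis and sorting. A bulky tag there might alter trafficking, so we should ask whether it could account for the result.

To do so, it would have to drive tetherin into the trans-Golgi region only when functional envelope is present. Yet the same fusion is used in all three conditions, and both controls give 20%, so the tag does not by itself trap most of the protein there. The flexible linker helps keep the tail accessible, and the N-terminus is the sensible end to tag because the C-terminus is processed to receive a GPI anchor. If the tag did obstruct sorting, it would more likely blunt the response than create one. The modest 100 ng of reporter plasmid also limits overexpression, and the non-functional envelope shows that simply expressing a viral glycoprotein does not cause the shift. The comparison therefore stands.

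The effect is 60% − 20%, so we report that **functional envelope increases the share of EGFP-tetherin signal in the trans-Golgi region by 40 percentage points, a threefold rise** relative to either control. For the uncertainty, we average the thirty cells in each condition within each experiment and calculate the interval from the three experiment-level differences, since the experiments are the independent replicates.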